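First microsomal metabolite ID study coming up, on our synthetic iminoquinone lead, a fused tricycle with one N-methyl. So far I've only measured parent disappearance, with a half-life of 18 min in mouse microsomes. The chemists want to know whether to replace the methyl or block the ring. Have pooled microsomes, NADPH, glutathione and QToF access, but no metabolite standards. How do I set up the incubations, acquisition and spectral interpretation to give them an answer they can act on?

I'd run one time course comparing demethylation, ring oxidation and quinone reactivity, since the last could defeat both proposed modifications.

1. Incubate 10 µM compound with 0.5 mg/mL microsomes and 1 mM NADPH in pH 7.4 phosphate at 37 °C. Sample at 0, 5, 15, 30 and 60 minutes into three volumes of cold acetonitrile, centrifuge and dilute with water.

2. Include controls lacking NADPH, microsomes or compound, plus 5 mM glutathione incubations with and without NADPH.

3. Acquire positive mode full scans and data-dependent MS/MS at roughly 20 to 50 eV, with inline UV. Assign the parent's fragments first.

4. Search for demethylation (-14.016), oxygenation (+15.995), reduction (+2.016) and glutathione adducts (+305.068, +307.084). Require separation from the parent to exclude source artefacts. Reduced products may reoxidize unseen.

5. Localize changes using several fragments. Methyl radical loss (15.023) is fragmentation, and its absence doesn't prove demethylation. If your core is a pyrroloiminoquinone, even the desmethyl metabolite might lose methyl or methane, apparently by rearrangement, so rely on the 14.016 shift in the precursor and core fragments. Added oxygen could also be an N-oxide or carbinolamine.

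6. Rank products at early times by UV, since MS responses differ, and compare with parent loss.

Dominant demethylation supports replacing the methyl, while ring oxidation supports blocking, though the position may need NMR. Substantial glutathione adduction without NADPH calls for a less electrophilic core. Ask now for the desmethyl standard, to check its retention and fragmentation, and the N-CD3 analogue, which reveals which products retain the methyl.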